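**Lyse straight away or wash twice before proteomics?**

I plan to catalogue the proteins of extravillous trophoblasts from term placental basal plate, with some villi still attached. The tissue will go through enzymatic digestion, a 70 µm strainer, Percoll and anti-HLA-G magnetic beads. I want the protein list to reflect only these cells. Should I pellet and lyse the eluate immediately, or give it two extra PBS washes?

**Best answer:** First stain an aliquot with Hoechst and examine about 600 objects for multinucleated syncytial fragments, distinguishing them from clumps. These can accompany HLA-G-selected cells from first-trimester villi, so they are a risk in your term tissue. Washing would pellet them with your cells, putting their proteins on your list.

If you find none, wash and lyse. If you find some, pipette out the smaller mononucleated cells under a microscope and compare their CGB with whole eluate by qPCR. Picking is unproven at bulk scale. Add size separation if fragments affect your readout.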